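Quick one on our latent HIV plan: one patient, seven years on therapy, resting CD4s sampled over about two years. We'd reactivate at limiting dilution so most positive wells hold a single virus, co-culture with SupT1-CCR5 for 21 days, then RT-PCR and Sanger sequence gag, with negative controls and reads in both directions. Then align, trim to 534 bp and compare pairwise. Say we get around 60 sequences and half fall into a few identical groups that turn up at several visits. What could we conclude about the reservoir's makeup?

Let's ask what a match measures. We are reading 534 bases of a conserved gene, about 6% of the genome. Descendants of one infected cell would match, but so would separately infected cells whose viruses differ only elsewhere, or which received the same dominant variant before therapy.

What would we see without any clonal expansion? At a rough 1% average divergence, pairs differ at about five sites, but close relatives often differ at none. With early treatment or a dominant lineage, large identical groups are quite plausible. Because the reservoir is long-lived, those groups would also recur across visits. Cross-contamination is less concerning with clean controls and independent visits, and occasional culture mutations would mostly split groups.

We can conclude that about half our recovered, inducible, replication-competent viruses share a few persistent gag sequences. Clonal expansion is a likely contributor, but we cannot say that half the reservoir is clonal, or even that these viruses are identical. We should sequence near-full-length genomes from the matching wells, then seek matching proviruses with shared integration sites in the patient's original cells, since SupT1 integrations are newly made in culture.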